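Treatments meant to abolish an activity often leave enough to matter. In mouse retina, standard receptor blockers can leave the pathway that signals darkness partly working, probably because one receptor type is incompletely blocked. The remaining response may then be credited to a different light sensor altogether.

Likewise, fibroblasts immortalised with large T protein supposedly lack the damage regulator p53, yet severe, sustained DNA damage can still induce its target genes, probably because p53 is merely restrained. Both baselines are assumed to be zero without being measured.

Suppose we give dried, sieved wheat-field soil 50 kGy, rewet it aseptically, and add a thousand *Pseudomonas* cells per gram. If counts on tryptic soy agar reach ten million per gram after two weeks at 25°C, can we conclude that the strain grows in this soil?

Irradiation is our blocker, and sterility our unmeasured zero. Dried soil can retain viable *Deinococcus* at such doses. Unlike a leaky signal, survivors can multiply, escaping an early test and later passing for inoculant growth. The total is therefore only an upper bound until checked.

1. Rewet and incubate samples of each batch, plating at intervals. Keep plates at least a week.
2. If anything grows, autoclave 50 g moist portions for 20 minutes at 123°C, and retest.
3. Plate matched uninoculated vessels at every sampling.
4. Identify each colony type by strain-specific PCR, and claim growth only from the confirmed fraction.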